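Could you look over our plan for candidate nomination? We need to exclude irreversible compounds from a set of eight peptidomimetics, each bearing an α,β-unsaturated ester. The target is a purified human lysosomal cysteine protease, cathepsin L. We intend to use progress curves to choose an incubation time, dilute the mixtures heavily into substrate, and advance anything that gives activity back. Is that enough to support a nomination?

That plan could advance a compound whose inhibition becomes lasting. Some of these esters shut down cathepsin L inside 30 minutes and permit considerable recovery at 1 hour, while by 12 hours only a few percent can be recovered. Progress curves therefore cannot choose your incubation time.

1. Hold 100 nM enzyme with 500 nM compound for 1 hour and for 12 hours. Run vehicle and known reversible and irreversible inhibitors alongside both.
2. Dilute 100-fold into substrate at roughly five times Km, and follow product until the rate settles.
3. Divide that rate by the rate of vehicle-treated enzyme held just as long. Untreated cathepsin L loses more than a third of its activity between the two times.
4. Wherever recovery shrinks, try prolonged dialysis and mass spectrometry on the 12-hour mixture. Recovery from a reversible aldehyde shrinks too, so reserve "irreversible" for samples that remain inactive and retain the adduct.

Advance those of the eight with substantial, unchanged recovery, exclude those blocked at both times, and hold the decliners until step 4 is done.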